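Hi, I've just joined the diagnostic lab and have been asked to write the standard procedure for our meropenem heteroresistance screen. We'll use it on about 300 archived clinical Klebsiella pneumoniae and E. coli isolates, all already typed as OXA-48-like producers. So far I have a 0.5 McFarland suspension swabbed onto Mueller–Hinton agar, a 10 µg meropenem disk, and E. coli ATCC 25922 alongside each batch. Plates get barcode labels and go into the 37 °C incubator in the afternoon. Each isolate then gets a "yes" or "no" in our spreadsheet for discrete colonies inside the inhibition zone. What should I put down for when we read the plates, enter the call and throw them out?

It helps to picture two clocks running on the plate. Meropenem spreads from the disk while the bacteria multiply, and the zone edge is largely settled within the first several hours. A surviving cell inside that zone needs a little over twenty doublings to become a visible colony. That count does not establish when the colony will appear. At forty minutes per doubling it would take about fifteen hours, but why should a cell bathed in meropenem start at once or keep that pace? At ninety minutes it would need more than thirty hours. The zone could be ready to measure long before its survivors can be seen.

Arithmetic cannot tell us which pace applies. What has been found experimentally is that some OXA-48-like producers look clear overnight and show colonies at around 40 hours. There is too little evidence to say what share of yours will, but a second look at the same plates will reveal it. The drug also fades with time, and these isolates hydrolyse it, so a late "yes" remains a screening result.

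Write: "Inspect at 18–20 hours and enter yes where inner colonies are present. Leave clear zones undetermined and reincubate to about 40 hours in total. Then enter yes or no and discard." Incubate the control equally long, and repeat the batch if its zone does not stay clear.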